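A physiologist would naturally expect a chamber setting that gives one mouse strain a fever-range temperature to suit another. Yet the setting for C57BL/6J mice overheats C58/J mice, although they are cooler at rest. Their hyperactivity possibly adds heat, but that is untested.

Similarly, CT software corrects for body size using the X-ray behaviour of iodine. Calcium's behaviour changes less with size, so the software overcorrects it. In both cases, a number that describes one subject has been treated as describing all.

**Exercise.**

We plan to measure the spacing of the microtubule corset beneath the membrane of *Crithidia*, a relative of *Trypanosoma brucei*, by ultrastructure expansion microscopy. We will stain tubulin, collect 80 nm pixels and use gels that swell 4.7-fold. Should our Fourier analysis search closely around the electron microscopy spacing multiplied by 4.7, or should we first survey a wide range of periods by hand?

**Solution.** The first option borrows one material's calibration for another, which makes the two seem more alike than they may be. The gel corresponds to the familiar mouse or the iodine, and the corset to the newcomer. If they expand differently, a tight search could report noise near the prediction as the spacing.

There is reason to suspect this. In *T. brucei*, corset microtubules lie about 300 nm apart instead of the predicted 235 nm, an apparent sixfold expansion, while gel, cell length and axonemes all indicate about 4.7-fold. Composition is probably responsible. The size and direction of any mismatch in *Crithidia* must be measured.

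Choose the survey. In about ten flat patches, search 0.8–2 times the predicted period, and confirm that the dominant band reproduces the stripes when transformed back. Then centre your window on the measured mean, wide enough to cover the variation between patches.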